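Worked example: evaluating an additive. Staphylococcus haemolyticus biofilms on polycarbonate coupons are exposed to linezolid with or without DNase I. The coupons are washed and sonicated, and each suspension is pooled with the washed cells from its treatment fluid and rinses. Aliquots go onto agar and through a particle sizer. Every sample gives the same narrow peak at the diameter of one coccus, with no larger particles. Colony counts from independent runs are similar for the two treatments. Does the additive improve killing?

Most workers would begin by comparing mean log10 colony counts, and here that is the correct analysis.

The comparison becomes unreliable when an enzyme changes how many living cells share a colony. Staphylococcal clusters often survive sample preparation, and each yields one colony regardless of size. If the enzyme breaks them apart in just one arm, that arm produces more colonies per survivor, which can conceal extra killing. An enzyme-only control and a check of aggregation are then needed to interpret equal counts.

In this example, the sizer shows that the suspensions actually plated consist of single cells under both treatments. A colony therefore represents the same thing in each, and no further dispersal or adjustment is needed.

For each run, subtract the log10 count for linezolid alone from that for the combination. Calculate the mean difference and its 95% confidence interval using the paired t method. If the interval includes zero, report no detectable extra killing under these conditions. Its lower limit shows how large a benefit remains compatible with the data.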